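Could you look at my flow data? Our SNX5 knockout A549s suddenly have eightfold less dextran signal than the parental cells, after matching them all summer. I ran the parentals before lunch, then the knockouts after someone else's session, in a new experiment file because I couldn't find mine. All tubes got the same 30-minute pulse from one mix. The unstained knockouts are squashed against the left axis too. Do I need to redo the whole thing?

Probably not. I can't see the files, but this sounds like a lower detector voltage or gain in the new experiment. Unstained cells contain no dextran, so their shift to the axis points to settings rather than uptake.

Compare the dextran channel's voltage in one FCS file from each session. It is usually stored in the metadata as $PnV, or $PnG for gain. Check that the detector, compensation and axis scaling match too. If only compensation or scaling differs, you can usually fix it by reanalyzing.

If you have cells left, fixed or kept cold and dark for only a few hours, rerun both lines and their unstained controls back to back using the morning's settings. Should the unstained peaks line up and the eightfold gap persist, the knockouts may have lost signal while waiting, so test that with a fresh pulse before calling it a phenotype.

If the voltages differ and the tubes are gone, repeat just this pulse with both lines together. I wouldn't rescale to the unstained cells, because values piled against the axis are unreliable. Next time, save a template with the instrument settings and run fluorescent beads at the start of each session to catch any shift.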